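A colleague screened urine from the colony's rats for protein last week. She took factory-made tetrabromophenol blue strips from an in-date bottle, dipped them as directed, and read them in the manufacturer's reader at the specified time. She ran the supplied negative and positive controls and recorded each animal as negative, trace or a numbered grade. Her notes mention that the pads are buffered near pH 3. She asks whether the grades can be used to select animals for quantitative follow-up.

Her procedure is appropriate. Acidity near pH 3 deserves a second look when someone copies it into homemade filter paper spots, where pH 4 may give a considerably steeper albumin calibration. She used finished commercial strips, whose pad, buffer and reader were developed and calibrated together. No recipe has been transferred to a new support, and altering the pads would invalidate the grades. Provided the controls passed, she can select animals as planned. She should treat the grades as semiquantitative and remember that strongly alkaline urine can give false positives.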